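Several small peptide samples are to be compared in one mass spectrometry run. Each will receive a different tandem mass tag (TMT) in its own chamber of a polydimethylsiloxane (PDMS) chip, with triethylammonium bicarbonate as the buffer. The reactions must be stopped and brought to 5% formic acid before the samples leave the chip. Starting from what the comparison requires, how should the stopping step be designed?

Each sample's signal depends on its peptides carrying the right tag and reaching the instrument. The quencher must therefore use up free TMT while leaving the channels passable.

Hydroxylamine, the conventional choice, satisfies the first condition. Once formic acid follows it into PDMS, however, the channels darken and bubbles arise that can obstruct them. Tris satisfies both conditions, because its primary amine reacts with free tag and the substitution prevents those effects, even in bicarbonate buffer taken to 5% formic acid.

Accordingly, label first, stop the reaction with Tris for about an hour, and acidify last.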